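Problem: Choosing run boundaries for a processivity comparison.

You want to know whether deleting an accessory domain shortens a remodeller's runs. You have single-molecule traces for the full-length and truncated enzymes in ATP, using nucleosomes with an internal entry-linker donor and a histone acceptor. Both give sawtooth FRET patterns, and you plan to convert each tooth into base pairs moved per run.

Action: Validate the teeth before converting them. A dye entering the core can cause slippage, so apparent run length may reflect the label. For each enzyme, compare labelled and unlabelled nucleosomes in matched native-gel sliding assays, calculating product intensity divided by total nucleosome intensity. If labelling lowers this fraction, measure runs with an exit-side dye and a long entry linker instead.

Record both enzymes without ATP as well, because binding can yield roughly half-height teeth that reset equally often. Obstruction has limited support and varies between laboratories, so let your own controls decide.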